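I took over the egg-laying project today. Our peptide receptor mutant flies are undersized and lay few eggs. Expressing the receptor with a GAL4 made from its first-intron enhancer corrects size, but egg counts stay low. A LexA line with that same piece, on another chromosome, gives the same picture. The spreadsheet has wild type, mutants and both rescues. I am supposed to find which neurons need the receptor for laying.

Most people would start hunting for neurons the enhancer misses. But both constructs carry the same fragment, which could itself suppress laying while sparing size, hiding a real rescue twice. How often this happens is unknown, so I'll check. I'll count eggs from receptor-normal females carrying each driver without an effector, at the rescue's copy number, against matched driverless females. Then I'll rescue with an unrelated enhancer that covers the same neurons and is harmless alone, leaving our fragment out entirely. If laying recovers fully, those new driver cells suffice.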